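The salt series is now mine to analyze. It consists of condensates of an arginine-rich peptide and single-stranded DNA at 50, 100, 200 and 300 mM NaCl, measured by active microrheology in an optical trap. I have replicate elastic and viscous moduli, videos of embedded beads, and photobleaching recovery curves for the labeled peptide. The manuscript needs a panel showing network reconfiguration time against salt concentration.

What belongs on the vertical axis is τ₁, the slower time from a two-mode Maxwell fit. I cannot trust the inverse crossover frequency, however tidy the intersection. It leans toward the conformational time τ₀ when the fast-to-slow viscosity ratio η₀/η₁ passes roughly 0.25, sometimes undershooting τ₁ more than tenfold. If salt moves that ratio, my panel could mix two different motions.

I will use one nonnegative parameter set for both G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], working in rad/s with error weighting and multiple initial guesses. Residuals and an information criterion will tell me whether to zero τ₀ or drop a mode. Resampling replicates gives my error bars, and each 1/τ₁ must sit among the measured frequencies. The legend gets τ₀ and η₀/η₁.

I expect salt to shorten τ₁. The sum η₀ + η₁ should approximate the viscosity from the bead videos. Disagreement with photobleaching alone would not make me discard the fit, since peptide recovery may be limited by binding to DNA.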